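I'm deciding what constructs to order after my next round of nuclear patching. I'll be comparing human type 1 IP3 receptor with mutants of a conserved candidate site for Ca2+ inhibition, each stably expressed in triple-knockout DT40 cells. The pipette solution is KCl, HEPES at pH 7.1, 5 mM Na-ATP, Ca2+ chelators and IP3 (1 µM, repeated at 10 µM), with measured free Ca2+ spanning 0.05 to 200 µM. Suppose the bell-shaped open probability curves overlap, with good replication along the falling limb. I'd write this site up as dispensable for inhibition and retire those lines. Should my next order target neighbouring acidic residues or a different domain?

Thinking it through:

Could native receptors hide a mutant phenotype? No, the triple knockout removes them. Could saturating IP3 mask a shift? Two concentrations make that less likely. Is the calcium axis wrong? It is measured, and the range should cover inhibition.

What else must hold for overlapping curves to clear this site? Free calcium must be the only relevant thing changing along the falling limb. Is it? The pipette has 5 mM ATP and no magnesium. ATP binds calcium with a dissociation constant of roughly 100 to 200 µM under these conditions. At 10 µM free calcium, I estimate a few hundred micromolar CaATP. At 200 µM, half or more of the ATP carries calcium. In a cell, most ATP carries magnesium instead. Measuring free calcium does not remove this difference.

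Would the receptor care? Free ATP promotes its opening, so losing some could lower activity. But about 2 mM remains, which makes depletion alone a weak explanation. The rise in CaATP is proportionally far larger, and the receptor has a nucleotide pocket that could sense it. If CaATP favours closure by a separate route, both channels could shut alike even with a real inhibitory site removed. Replication and the second IP3 concentration would reproduce the same masking.

How sure am I? I am confident about the solution chemistry, but the masking is only a plausible risk. It is enough that I would call the site dispensable only under these recording conditions.

So I would place neither order yet, and I would keep the lines. I would first repeat the falling limb with ATP near 0.1 mM, measuring free calcium again. If the curves separate, the site matters and its acidic neighbours become worthwhile. If they still overlap, I would move to a different domain.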